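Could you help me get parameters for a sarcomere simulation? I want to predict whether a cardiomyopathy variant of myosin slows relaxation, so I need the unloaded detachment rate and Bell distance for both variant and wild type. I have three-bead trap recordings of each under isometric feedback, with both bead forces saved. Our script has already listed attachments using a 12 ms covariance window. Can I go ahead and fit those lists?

Fitting them directly could underestimate the Bell distances and make your simulated muscle relax too quickly. During feedback, momentary covariance rises can pass for detachments, even reaching the unbound level. These false endings inflate the slow, high-load rates proportionally most, and need not affect both proteins equally.

Return to the candidates as they were before any duration filter. Combine neighbors wherever the gap is under 24 ms, twice your window, and force on the steered motor bead never regains baseline, judged from nearby long unbound stretches. Insist on both conditions so that real rebindings stay separate.

Then drop events under 24 ms. Recalculate each mean force, trimming 2 ms from both ends and subtracting the settled baseline after the final release. Fit k(F) = k0 exp(−Fd/kBT), with resisting force positive, using the duration density k exp[−k(t − 0.024 s)].

How often these rises occur is not established. Report the fraction combined for each protein, inspect the joins on the force traces, and rerun the simulation with other gap limits and with none combined to see whether your prediction holds.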